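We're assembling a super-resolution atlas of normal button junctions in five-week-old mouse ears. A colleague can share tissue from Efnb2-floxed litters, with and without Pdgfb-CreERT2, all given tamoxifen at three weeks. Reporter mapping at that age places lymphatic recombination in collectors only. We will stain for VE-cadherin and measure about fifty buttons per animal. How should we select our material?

Stray deletion in capillaries would be most people's concern, and the reporter mapping answers it. Consider instead that some of your specimens drain into altered vessels. Cells can keep every gene and still lose their normal form when a service they rely on breaks down.

In Cre-positive ears, that service is lymph removal by the collectors. Including those ears would widen your normal ranges and make real abnormalities harder to detect.

Two weeks of this collector deletion is enough to disorganize buttons in the spared capillaries, with nothing else done to the mice, probably because flow suffers. Nobody knows what fraction is affected, so picking good-looking fields is no solution.

Genotype first, and build the atlas only from Cre-negative animals, noting their tamoxifen exposure. Find capillaries by their blind ends, and record button length, spacing and orientation per mouse. If you image the Cre-positive ears, keep them as a separate experimental group.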